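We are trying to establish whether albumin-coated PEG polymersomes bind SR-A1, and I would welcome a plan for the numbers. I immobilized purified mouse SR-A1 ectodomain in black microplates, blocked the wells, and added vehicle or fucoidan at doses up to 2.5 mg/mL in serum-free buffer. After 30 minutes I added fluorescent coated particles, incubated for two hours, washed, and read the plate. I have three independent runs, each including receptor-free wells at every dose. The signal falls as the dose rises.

You can analyze this as an ordinary competition binding assay.

Fucoidan needs extra care when the readout is uptake by living macrophages. A saturating dose can make serum-free RAW 264.7 cells take in more uncoated polymersomes, which can conceal inhibition unless bare particles are tested in parallel. Your wells contain purified receptor on plastic. Nothing in them can internalize a particle, so there is no increase in cellular uptake to offset the competition.

1. At each dose, subtract the receptor-free signal from the receptor-well signal. This accounts for background and particles sticking to the blocked plate.
2. Confirm that binding with vehicle is well above background and within the reader's linear range.
3. Average the technical replicates. Within each run, calculate fraction bound = corrected signal with fucoidan / corrected signal with vehicle.
4. Plot that fraction against log concentration. If both plateaus are covered, fit a four-parameter logistic curve to each run. Otherwise, report inhibition at the doses tested as 100 × (1 − fraction bound).
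5. Summarize maximal inhibition and, where fitted, the geometric mean IC50 across runs, with their uncertainty. Use mass concentration, because fucoidan varies in chain length. The IC50 depends on your assay conditions and should not be reported as a dissociation constant.

If the signal depends on the receptor and declines with dose, take it at face value: the coated particles bind immobilized SR-A1, and fucoidan inhibits that binding. Vehicle is the appropriate reference, and no further normalization is needed.

Keep the claim to binding of the particles you tested. Whether SR-A1 carries them into a macrophage is a separate question that requires cells.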